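How much gets through a closed gate? In engineered bacteria, certain strong gene switches keep working however much repressor is supplied. Output settles on a floor, possibly because the transcribing enzyme slips in after DNA replication. Models that omit the floor promise too much repression.

In mice, a genetic stop signal is supposed to keep bystander liver cells insensitive to a toxin. Prolonged dosing can scar the tissue anyway, perhaps because the stop leaks, obscuring the benefit of killing the intended cells. Both designs count on a shutoff that they don't get.

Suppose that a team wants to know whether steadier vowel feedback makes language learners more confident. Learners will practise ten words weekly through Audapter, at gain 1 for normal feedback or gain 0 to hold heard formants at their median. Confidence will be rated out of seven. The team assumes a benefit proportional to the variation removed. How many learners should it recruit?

Gain 0 is the closed gate, and leftover vowel variation is the traffic through it, probably arising from imperfect tracking and filtering. A calculation based on total removal will overstate the contrast, and a useful effect could be missed.

In one Audapter implementation, about half the measured deviation survives gain 0. On the team's assumption, that would halve the benefit and require roughly four times as many learners. Before fixing the number, pilot the clamp and record both microphone and headphones. Extract formants with an independent offline tracker, then divide mean heard distance from the median by mean produced distance for each learner. Base recruitment on that reduction, and decide beforehand to exclude ratios of 1 or more as failed manipulations.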